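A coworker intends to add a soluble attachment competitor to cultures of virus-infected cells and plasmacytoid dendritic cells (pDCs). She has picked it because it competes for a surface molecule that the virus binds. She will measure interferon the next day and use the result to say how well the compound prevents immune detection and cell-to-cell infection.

Measure interferon and transmission separately, each with and without the competitor and beside a known inhibitor. Pair interferon by donor, and test the competitor on TLR7 agonist-stimulated pDCs to look for direct effects.

An attachment competitor need not block cell-associated virus. With an HTLV-1-infected line, 50 U/mL heparin increases pDC contacts and interferon, for reasons still unknown, while transmission does not detectably change. Other systems need their own comparison.

She should claim reduced detection only if interferon drops while the agonist response holds, and reduced infection only if transmission drops.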